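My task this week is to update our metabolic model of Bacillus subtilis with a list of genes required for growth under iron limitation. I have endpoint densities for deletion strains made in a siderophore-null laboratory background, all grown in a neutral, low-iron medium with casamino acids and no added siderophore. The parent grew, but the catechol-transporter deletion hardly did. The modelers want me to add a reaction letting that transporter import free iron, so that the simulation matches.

That reaction would assume the medium held no iron carrier, and I do not know that. Casamino acids can contain catechol-like compounds that deliver iron through catechol transporters. The transporter may have been doing its ordinary job on an ingredient missing from our model. Adding free iron import would then make us predict growth in media where the cells would starve.

The support for this comes from two staphylococcal species, and the active compound is unidentified. For Bacillus it is a possibility to test before I edit anything.

1. I will request washed parent and mutant cultures in the base medium with and without our casamino acids, each with and without about 20 µM FeCl₃. None will receive a test ligand.

2. If the supplement favors the parent and iron brings the mutant level, I will suspect a carrier in the supplement and confirm by restoring the transporter gene. If the mutant still lags with iron, I will look for another defect.

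3. We will repeat the growth measurements in defined medium. Should yield be inadequate even with iron, we will add filter-sterilized purified amino acids, covering auxotrophies, at the lowest level giving good iron-replete growth. Treating the old medium with Chelex would not settle this, since organic ligands may remain.

4. I will accept the replacement only when both strains grow poorly without ligand, both grow with excess iron, and a known usable catechol rescues just the parent.

5. For each strain, I will subtract blank-corrected OD without that catechol from OD with it. A gain that drops in the deletion and returns on complementation supports catechol-iron uptake.

If those checks hold, I will keep the transporter's existing reaction, record an unidentified iron carrier in the original medium, and list the gene as required only under those conditions.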